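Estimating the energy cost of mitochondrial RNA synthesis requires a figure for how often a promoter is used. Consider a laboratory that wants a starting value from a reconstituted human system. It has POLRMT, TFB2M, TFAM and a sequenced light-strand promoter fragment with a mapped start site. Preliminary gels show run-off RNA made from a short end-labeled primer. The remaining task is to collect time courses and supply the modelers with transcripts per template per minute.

The first three bases of this transcript are identical, so the rate obtained can depend on which primer is used. The correct choice is the 5′-phosphorylated trinucleotide spanning +1 to +3. Although it is a homopolymer, it extends specifically and supports complete transcripts.

Pairing rules are a poor guide to the alternatives. The customary dinucleotide slips, and it also captures the +4 nucleotide early to become a dead end. The +2 to +4 trimer seems anchored by its distinct final base, yet initiates poorly. Either would be expected to give the model too low a rate. No correction factor is established, so measurements made with them should be repeated.

Validate the trimer in three reactions. The repeated nucleotide should produce no ladder, the +4 nucleotide should produce a single addition, and a full NTP mixture should produce the correct run-off. Then saturate with primer, optimize TFAM and sample the linear phase, retaining unused primer on the gel.

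At each time, RNA concentration equals total primer concentration × run-off counts ÷ whole-lane counts. The slope against time, divided by template concentration, gives the rate of primed synthesis in vitro.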